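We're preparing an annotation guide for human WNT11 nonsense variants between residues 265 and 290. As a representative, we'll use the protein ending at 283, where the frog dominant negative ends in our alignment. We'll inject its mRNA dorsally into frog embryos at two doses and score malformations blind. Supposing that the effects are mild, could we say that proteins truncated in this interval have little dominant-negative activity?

You would be letting one cut speak for all its neighbours, having chosen it for its success in a different protein. That assumes potency is steady along the sequence and across species. With truncated proteins, a small shift of the end can change abundance considerably, and an alignment won't reveal where.

Your representative happens to be a weak one. The 283-residue protein is scarce in embryos, probably because it is unstable. The 271-residue protein, also within your interval, reaches roughly wild-type levels and, given as mRNA, inhibits about as well as the frog reagent. A mild result would thus lead you to label a potent product as nearly inactive. You could draw a conclusion only about 283.

The frog endpoint is no guide to the strongest human truncation, since the 12-residue shortening that boosts human WNT11 reduces the activity of frog Wnt11b. Make a series containing 271, 283 and the exact products you intend to annotate, with nothing appended. Inject matched doses into siblings, and include intact WNT11 and the frog inhibitor. Quantify the human proteins against a loading control, using an epitope retained in the shortest. Replace the malformation count with pitx2c scoring, because active and inhibitory forms both deform embryos. More embryos without expression supports inhibition, whereas mainly bilateral expression suggests excess activity. Annotate each product by its own abundance and pitx2c pattern, stating that these describe overexpression in frog embryos.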